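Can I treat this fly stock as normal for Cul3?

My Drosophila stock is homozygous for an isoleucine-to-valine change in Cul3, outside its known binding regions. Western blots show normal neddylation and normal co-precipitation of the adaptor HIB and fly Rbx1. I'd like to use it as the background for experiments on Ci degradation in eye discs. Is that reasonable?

Possibly, but those blots omit substrate capture. Even a mild, distant cullin change can spare assembly yet impair degradation, apparently by weakening adaptor–substrate binding. Evidence is scant, so check your allele directly.

Pull down HIB from cells expressing vector or matched amounts of either Cul3, after briefly inhibiting the proteasome to equalize Ci. Compare Ci recovered per HIB. Then deplete Cul3 and HIB separately in your stock's discs and wild-type discs. If verified depletion raises Ci only in wild types, your stock's pathway is probably already impaired, so choose another background.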